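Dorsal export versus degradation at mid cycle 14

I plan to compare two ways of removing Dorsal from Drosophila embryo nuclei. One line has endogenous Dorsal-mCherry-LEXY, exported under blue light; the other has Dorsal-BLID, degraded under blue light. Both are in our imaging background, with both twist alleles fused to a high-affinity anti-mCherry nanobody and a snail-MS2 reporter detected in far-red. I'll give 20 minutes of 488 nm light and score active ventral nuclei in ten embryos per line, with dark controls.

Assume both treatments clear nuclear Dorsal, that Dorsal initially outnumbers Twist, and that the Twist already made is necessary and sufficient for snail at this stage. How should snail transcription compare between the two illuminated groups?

If existing Twist is sufficient, I would initially expect snail to stay on after either treatment. But LEXY's selectivity relies on the tagged protein leaving without other regulators attached, and nanobody imaging normally uses a free fluorescent protein as its partner. Here the mCherry is on Dorsal, so every Twist molecule carries a high-affinity handle for the exported protein.

Could enough Twist escape? Dorsal outnumbers it and both alleles are tagged, so most Twist should be bound, with no untagged reserve. Twist's own import signal will oppose export, but any that dissociates and returns can be captured again, and cytoplasmic Dorsal-mCherry remains abundant. Export that clears Dorsal within minutes should therefore deplete nuclear Twist too. Dorsal-BLID, as described, has no mCherry, so its degradation leaves Twist in place. Dark controls would miss this because the complex remains nuclear.

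I expect far fewer snail-active ventral nuclei in illuminated LEXY embryos, while BLID embryos stay near their dark controls. That difference would reflect removal of Twist along with Dorsal. To compare export with degradation, I would use Twist without the nanobody, or a Dorsal-LEXY tag it cannot bind, and confirm nuclear Twist by staining. Snail should then persist in both.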